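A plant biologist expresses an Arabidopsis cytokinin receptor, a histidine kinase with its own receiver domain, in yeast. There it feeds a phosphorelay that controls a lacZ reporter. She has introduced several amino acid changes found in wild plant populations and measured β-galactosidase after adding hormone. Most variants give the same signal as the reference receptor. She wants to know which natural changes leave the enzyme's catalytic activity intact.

In a simple model, regulator gains phosphate at rate k and loses it at rate d, so its phosphorylated fraction is k/(k + d). When k greatly exceeds d, or the promoter is saturated, large drops in k barely change the signal. Neither replicates nor blots recover that information.

She must therefore measure autophosphorylation. She should purify reference and variants with the receiver aspartate changed to alanine, blocking onward transfer, and follow [γ-32P]ATP labeling. Early on, background-subtracted label per protein equals rate times time, so relative activity = variant slope / reference slope. Until then, normal-looking variants remain undetermined.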